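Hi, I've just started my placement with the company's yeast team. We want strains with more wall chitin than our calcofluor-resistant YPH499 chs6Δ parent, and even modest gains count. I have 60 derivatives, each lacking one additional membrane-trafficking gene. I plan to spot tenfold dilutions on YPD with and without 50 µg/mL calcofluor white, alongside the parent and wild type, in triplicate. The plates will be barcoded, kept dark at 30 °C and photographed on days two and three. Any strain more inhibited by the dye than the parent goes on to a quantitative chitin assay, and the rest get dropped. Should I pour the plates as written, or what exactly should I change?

The screen rests on the idea that extra chitin produces extra inhibition by calcofluor. Across large differences this generally holds. Without Chs6, the major synthase Chs3 is retained inside the cell, wall chitin falls and the cell becomes resistant. A second deletion that reroutes plenty of Chs3 to the surface should restore sensitivity and be easy to see.

Modest gains require something stronger, namely that growth responds to small increases from the parent's low starting level. At 50 µg/mL, the parent is expected to sit on the flat, resistant part of the response curve. A derivative could make appreciably more chitin and still remain below the level at which the dye slows growth. Tenfold spots add a coarse readout to that threshold. The wild type would fail, the parent would grow and the triplicates would agree, yet a wanted strain would be discarded. Those controls demonstrate only that a large difference is detectable.

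A higher dose would not reliably close the gap. Strongly resistant cells may tolerate the dye up to concentrations at which solubility becomes troublesome, and trafficking mutants can differ in sensitivity for reasons other than chitin content. The resulting false positives would be caught by the quantitative assay, but false negatives would never reach it.

The remaining details are sound. Darkness protects the dye, dye-free plates account for slow growers, and two photographs allow for delayed growth. None of these recovers a gain that has no growth phenotype. Meanwhile, the filter saves only a limited amount of work, since 60 derivatives and two controls in triplicate make 186 samples, which is manageable in batches.

Replace the plate screen with the quantitative chitin assay on all 60 derivatives, using three independent cultures each. Harvest at the same growth phase and normalize to dry mass, with parent and wild type in every batch. The plates would very likely find large gains, but the risk of missing modest ones is too high to justify dropping strains.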